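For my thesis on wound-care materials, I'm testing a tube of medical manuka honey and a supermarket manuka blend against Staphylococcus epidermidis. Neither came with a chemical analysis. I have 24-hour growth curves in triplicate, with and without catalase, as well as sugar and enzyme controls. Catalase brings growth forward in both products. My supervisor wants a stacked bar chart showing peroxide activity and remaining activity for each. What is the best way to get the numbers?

You need one more set of wells before drawing those bars. Manuka carries methylglyoxal (MGO), whose effect on bacteria can itself be partly lifted by catalase. Assigning all the earlier growth to peroxide could make that segment too tall, and your present controls would look normal regardless.

1. Since your MGO levels are unknown, bracket them with artificial honeys containing 200, 600 and 1,500 mg/kg. Better still, have both products assayed and match them.

2. Run these beside your products at identical dilutions from 1% to 32% w/v, each with and without catalase. Keep your sugar, enzyme and untreated controls, and use closer spacing where growth is delayed.

3. Choose just enough catalase to eliminate a peroxide spike in honey. Try albumin at the same mass too, since rescue by it would hint that protein is binding MGO.

4. Seed about 1,000 cells/mL and keep the 24-hour run. Low manuka doses mostly stretch the lag phase while leaving final density normal.

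5. Fit or interpolate each curve to find when it hits 10% of the untreated maximum blank-corrected optical density. Define D as the extra time over broth with the same catalase treatment. Show non-crossing wells as over 24 hours, without using them in differences.

6. Dose by dose, compute P = D(honey) − D(honey + catalase) and R = D(MGO) − D(MGO + catalase). With bracketing standards, show how the answer changes across their R values.

7. Draw the peroxide share as a band from about (P − R)/D(honey) to P/D(honey). Where P does not clearly exceed R given your replicate scatter, say that peroxide activity is unproven. Label the rest non-peroxide, because it need not all be MGO.

State that this adjustment is unvalidated, assuming as it does that delays add and that artificial honey mimics the real thing, and check it by assaying peroxide in both diluted products. If the blend gives only all-or-nothing growth, compare its minimum inhibitory concentrations instead.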